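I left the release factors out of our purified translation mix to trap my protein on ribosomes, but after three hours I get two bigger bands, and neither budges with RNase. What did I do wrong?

My best bet is stop codon readthrough during the long incubation. Leaving out release factors may not hold ribosomes at the stop for hours, because a waiting ribosome can eventually accept a near-cognate tRNA or frameshift, then continue to a later stop or the end of the message. Peptidyl-tRNA also hydrolyses over hours, which would leave extended products that ignore RNase. Readthrough varies between systems and may be favoured by high magnesium, so check it in yours.

1. Check whether the sizes fit downstream stops in any frame or the end of the transcript, allowing about 110 Da per codon. A parallel reaction with release factors should restore the normal band.

2. Sample at 10, 20, 30 and 60 minutes, with and without RNase A. You want a band about 15 to 25 kDa above your protein that collapses on digestion.

3. If the bands persist with release factors, try fresh 50 mM DTT for disulfide-linked species. Also confirm that digestion works, using 0.1 mg/mL RNase A with EDTA in excess of magnesium for 15 minutes at 37 °C, before adding SDS.

For dependable trapping, use a template truncated with no stop codon, adding a spacer of 30 to 40 residues if the whole protein must clear the tunnel. Translate for 20 to 30 minutes, chill, and pellet through a sucrose cushion containing about 10 mM magnesium. In a bacterial system, SecM arrest is a good fallback. Use neutral Bis-Tris gels and avoid boiling, since heat and alkali cleave the tRNA linkage.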